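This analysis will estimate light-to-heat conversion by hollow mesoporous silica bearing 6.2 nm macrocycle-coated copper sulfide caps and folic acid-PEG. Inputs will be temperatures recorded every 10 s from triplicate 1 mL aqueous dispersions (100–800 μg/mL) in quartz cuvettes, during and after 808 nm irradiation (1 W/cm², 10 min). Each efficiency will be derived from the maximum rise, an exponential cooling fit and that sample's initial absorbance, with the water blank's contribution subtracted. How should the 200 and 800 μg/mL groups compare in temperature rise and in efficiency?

Let's separate how much light is absorbed from what becomes of it. The absorbed fraction is 1 − 10^(−A), so quadrupling concentration less than quadruples the heating. If we take illustrative absorbances of 0.2 and 0.8, we absorb 37% and 84% of the beam, a ratio of about 2.3. Efficiency divides the blank-corrected heat output by that absorbed power, so concentration should cancel.

Could bleaching make our initial absorbance misleading? We would need a substantial loss within ten minutes. Copper sulfide absorbs through free carriers in an inorganic solid and is generally stable at this modest irradiance, so that is unlikely. A spectrum afterwards would confirm it.

We should also ask whether ten minutes reaches a plateau. With a cooling time constant of roughly five minutes, we reach about 86% of the steady rise. That would lower both efficiencies by nearly the same factor, because the volumes and cuvettes match, and we can correct it using the fitted time constant.

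We therefore expect the 800 μg/mL group to warm clearly more than the 200 μg/mL group, but by less than fourfold, while their conversion efficiencies should be approximately equal.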